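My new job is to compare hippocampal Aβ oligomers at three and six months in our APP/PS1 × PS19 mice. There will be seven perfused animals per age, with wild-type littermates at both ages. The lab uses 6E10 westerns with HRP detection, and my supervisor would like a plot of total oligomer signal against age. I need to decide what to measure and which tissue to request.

PS19 alone gives a 6E10 band at about 55 kDa in hippocampus, where there is no human Aβ. If our cross shares it, wild-type comparisons could lead me to plot it as oligomer. I'll measure band by band and set that one aside.

Is this certain to work? It removes that error whether the source is tau, as seems likely, or mouse IgG, which perfusion doesn't rule out. It doesn't guarantee a complete total, since real Aβ may run there too.

In case we need the band, I'll request PS19-only hippocampus at both ages and extract it identically. This control is workable with 6E10 at 1:500 and anti-mouse HRP at 1:10,000, but isn't proven better than others. All three genotypes would go on duplicate, equally loaded and exposed blots, one without 6E10. Secondary-only signal would send me to IgG depletion, and 6E10-dependent PS19 signal to tau immunodepletion with a mock. Blank controls would send me to an end-specific Aβ antibody.

Without that identification, my plot leaves the band out.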